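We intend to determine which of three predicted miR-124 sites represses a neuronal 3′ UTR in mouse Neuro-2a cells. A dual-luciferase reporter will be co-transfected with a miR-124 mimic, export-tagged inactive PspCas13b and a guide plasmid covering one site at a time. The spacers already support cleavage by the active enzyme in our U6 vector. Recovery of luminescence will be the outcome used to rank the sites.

Luminescence recovers when guide-loaded Cas13 covers a working miRNA site in the cytoplasm. Since U6 guides are mainly nuclear, even with exported protein, real sites could score as inactive.

We will therefore rank sites using capped, exported guides from the human U1 promoter. Each will start with adenosine and replace the snRNA body, removing the Sm site and stem-loop 4, while the native downstream region and 3′ box remain.

Recovery will be calculated against a U1 non-targeting guide. Existing evidence is from human lines, so matched U6 guides with their own control will check the benefit here.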